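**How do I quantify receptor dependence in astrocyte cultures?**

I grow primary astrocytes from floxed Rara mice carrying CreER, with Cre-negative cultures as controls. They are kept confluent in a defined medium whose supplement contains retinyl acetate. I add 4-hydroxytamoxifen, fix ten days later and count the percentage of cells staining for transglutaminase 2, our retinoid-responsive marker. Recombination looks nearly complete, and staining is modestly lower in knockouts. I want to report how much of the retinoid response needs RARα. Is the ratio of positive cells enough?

That ratio could understate the receptor's role considerably. Your medium supplied vitamin A while RARα was still present, so the marker may have been fully induced before deletion. Such expression can outlast a receptor by weeks, and confluent cells do little to dilute existing protein. Extending the wait might not settle anything.

The key is to remove the receptor while the marker is low, then ask the cells to turn it on.

1. Pilot the conditions in control cells. Confirm that retinoid-free medium lowers the marker and that adding retinyl acetate back restores it. If either fails, this design cannot answer your question.
2. Establish fresh cultures of both genotypes without retinoids. Avoid ordinary serum, which contains retinol. Cells can carry stores, so check that staining is low and the cultures are healthy before proceeding.
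3. Treat both genotypes with 4-hydroxytamoxifen in that medium. Verify recombination and, if possible, loss of receptor protein.
4. Restore retinyl acetate to half the wells of each genotype and give the others vehicle. Without this step, controls would be dim too, leaving little difference to measure.
5. Fix all wells together, including controls that were supplemented throughout. Restored controls should match these. If they fall short, lengthen the restoration period.
6. Count strongly and weakly stained cells separately at fixed imaging settings, using independent preparations as replicates.
7. For each genotype, subtract the vehicle value from the restored value. Report dependence as 1 − (knockout difference / control difference).

A value near one means induction needs RARα almost entirely. Consider other receptors only if cells with confirmed deletion still respond.

Support for this approach is narrow and comes from mouse tissue staining, so let your pilot determine the timing. Keep your existing data as a maintenance comparison, because established expression may be sustained differently.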